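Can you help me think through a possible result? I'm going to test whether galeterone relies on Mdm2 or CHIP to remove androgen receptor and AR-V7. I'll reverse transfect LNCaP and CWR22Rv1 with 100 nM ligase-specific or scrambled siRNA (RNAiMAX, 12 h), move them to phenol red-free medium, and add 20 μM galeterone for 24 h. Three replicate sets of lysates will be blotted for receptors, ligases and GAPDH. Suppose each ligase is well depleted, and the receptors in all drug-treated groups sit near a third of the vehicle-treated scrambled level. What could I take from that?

If either ligase were essential, depleting it should preserve receptor during treatment. Here the receptor ends at the same level with or without the ligase, so the question is whether a rescue could be hidden.

Knockdown might shift the baseline. Removing a degradative ligase should, if anything, raise receptor levels, which would make the drug-induced fall even larger. To conceal a full rescue, knockdown alone would have to lower receptor to about a third of normal. Mdm2 loss can activate p53 and reduce AR expression, but landing on the same value for both ligases, in both lines, would be a considerable coincidence. Vehicle-treated knockdown lanes would settle this and help reveal a small partial effect.

Timing also matters, because drug starts only about 12 hours after transfection. Mdm2 turns over rapidly, whereas CHIP may decline more slowly. However, receptor is continually resynthesised, so good depletion over much of the treatment should still produce some recovery. A ligase blot at drug addition would confirm that window.

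The reasonable reading is that galeterone lowers the receptors by about two thirds and that neither Mdm2 nor CHIP is individually required at this dose and time. This applies to full-length receptor in both lines and to AR-V7 in CWR22Rv1, since LNCaP has essentially none. It leaves open redundancy between the ligases, sufficient residual enzyme, another degradation route or reduced synthesis. Double knockdown, proteasome inhibition and receptor mRNA measurements would be the useful next steps.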